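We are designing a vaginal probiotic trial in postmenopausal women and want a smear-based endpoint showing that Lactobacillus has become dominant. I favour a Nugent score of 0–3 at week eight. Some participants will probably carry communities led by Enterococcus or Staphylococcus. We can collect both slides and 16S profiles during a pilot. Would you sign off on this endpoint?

Not yet, as it could count failures as responses. In younger, nonpregnant US women, Enterococcus- or Staphylococcus-dominated communities often score 0–3, despite rules implying an intermediate score. That may or may not extend past menopause. In your pilot, pair one profile per woman with a blindly scored slide. Tabulate Nugent categories by community type, keeping those two separate, and calculate what fraction of low scorers are Lactobacillus-dominated. Unless ample pairs show that nearly all are, define response as a score of 0–3 plus Lactobacillus dominance on sequencing.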